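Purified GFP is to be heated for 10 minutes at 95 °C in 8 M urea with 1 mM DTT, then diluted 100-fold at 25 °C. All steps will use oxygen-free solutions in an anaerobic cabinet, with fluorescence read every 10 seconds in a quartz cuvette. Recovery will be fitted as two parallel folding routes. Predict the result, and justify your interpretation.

Model answer: The analysis prescribes which processes generate the signal. Such a prescription biases the fitted values whenever an unlisted process contributes, since the listed ones must account for it. In aerated GFP, even without prior reduction, an additional phase near 0.02 min⁻¹ can provide 10–20% of recovery, probably through maturation of immature protein. There it needs its own term, and is excluded from folding if it matches the dithionite reoxidation rate.

However, completing a chromophore requires molecular oxygen, and this experiment supplies none. Immature molecules may fold, but they stay dark. Chromophores that were already mature survive denaturation and need no oxygen to fluoresce again.

The two-route fit is therefore appropriate. It should give rates of roughly 1.5 and 0.15 min⁻¹, conventionally assigned to molecules with correct and incorrect proline isomers, and the relative amplitudes can be reported directly as folding fractions.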